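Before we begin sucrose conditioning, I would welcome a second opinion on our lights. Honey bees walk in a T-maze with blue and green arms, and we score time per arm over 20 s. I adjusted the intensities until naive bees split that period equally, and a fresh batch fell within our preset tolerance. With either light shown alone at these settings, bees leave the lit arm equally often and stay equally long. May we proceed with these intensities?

Yes, go ahead with them. Equalising time causes trouble when one light holds animals longer than the other, as UV tends to with honey bees. That light gets dimmed until its longer visits are offset by fewer entries, leaving a skewed first choice beneath an even total.

Your bees leave both lights equally often and stay equally long, so there is nothing to offset. Time is approximately the fraction entering multiplied by the mean stay, and equal times with equal stays imply about equal entries. You also calibrated on the measure and duration you will use, and confirmed the result on new animals.

Keep the intensities and the 20 s test fixed. Reward blue in half the trained bees and green in the rest, and counterbalance the sides. For each bee, calculate (time in rewarded colour − time in other colour)/(time in both). Compare this index with that of controls given the same light exposure without the reward pairing, since merely seeing a colour can alter preference. No further calibration is needed.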